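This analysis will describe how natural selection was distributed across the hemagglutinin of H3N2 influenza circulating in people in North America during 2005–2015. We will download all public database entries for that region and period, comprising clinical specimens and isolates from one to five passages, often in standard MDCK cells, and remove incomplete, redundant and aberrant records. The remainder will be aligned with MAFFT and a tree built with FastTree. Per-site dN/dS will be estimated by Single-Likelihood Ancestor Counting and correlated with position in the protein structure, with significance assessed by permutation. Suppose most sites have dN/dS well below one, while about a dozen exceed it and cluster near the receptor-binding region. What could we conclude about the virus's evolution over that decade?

The obvious reading is that most of hemagglutinin was conserved by purifying selection, while a few sites near the receptor-binding region changed repeatedly to escape human antibodies. That is biologically plausible, since major antigenic sites surround the receptor pocket.

However, many of these sequences come from viruses grown in culture, and dN/dS cannot tell where a substitution arose. For passage to matter, it would have to select changes quickly, repeatedly and in the same part of the protein. All three conditions are likely here. Standard MDCK cells present a different receptor mix from the human airway, and H3N2 viruses of this period often adapt to them within a few passages, including through changes around the receptor-binding region.

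A large dataset will not average this away. The same change arising in separate cultures appears on many terminal branches, and ancestor counting scores each as an independent nonsynonymous event. By contrast, a real antigenic change that swept through the human population may be counted only once, on the trunk. Removing redundant records does not help, since it preferentially retains sequences with extra changes. The permutation test can establish that the sites cluster, but either process would produce clustering.

We will therefore sort records by passage history and repeat the analysis using only original clinical specimens, keeping records of unknown history separate. We will compare that result with equally sized, year-matched sets of passaged isolates, and compare internal with terminal branches. Sites that persist in clinical specimens and on internal branches are credible candidates for selection in people, while those confined to the tips of passaged isolates point to culture adaptation.

The pooled result supports broad purifying selection, but the dozen sites probably mix human and laboratory adaptation. We cannot attribute that cluster to the decade's evolution in people until it has been recovered from unpassaged sequences.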